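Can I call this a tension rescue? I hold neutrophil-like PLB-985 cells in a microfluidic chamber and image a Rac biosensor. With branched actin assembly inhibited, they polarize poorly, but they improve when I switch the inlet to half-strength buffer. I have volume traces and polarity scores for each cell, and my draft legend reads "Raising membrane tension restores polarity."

Traces like yours can arise when incoming water smooths surface folds, altering shape, curvature and solute concentrations while tension barely moves. Apparent area scales as volume^(2/3), so even twice the volume needs only about 60% more surface, against a neutrophil's roughly 100% surplus. Your default should be unchanged tension, however low the inhibitor left it. Labs disagree on this, so test it by measuring tether force on individual cells before and after both diluted and isotonic exchanges. Unless force rises, write "Hypotonic treatment improves polarity," and see whether confinement does the same.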